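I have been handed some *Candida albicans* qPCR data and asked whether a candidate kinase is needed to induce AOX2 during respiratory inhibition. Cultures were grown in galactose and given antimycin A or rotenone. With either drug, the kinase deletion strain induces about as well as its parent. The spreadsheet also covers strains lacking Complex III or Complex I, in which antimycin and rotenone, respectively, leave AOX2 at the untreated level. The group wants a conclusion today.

Each drug stops inducing once its target is gone, and that settles how I read this. A retained response misleads when a compound reaches the promoter by another route, as cyanide does through Zcf2. Here two unrelated inhibitors agree, and both responses need the intended complex, so I can take the comparison at face value.

I will divide the mutant's treated-minus-untreated expression by the parent's, on a linear scale, and show the replicates. My conclusion is that the kinase is largely dispensable for AOX2 induction by respiratory inhibition under these conditions.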